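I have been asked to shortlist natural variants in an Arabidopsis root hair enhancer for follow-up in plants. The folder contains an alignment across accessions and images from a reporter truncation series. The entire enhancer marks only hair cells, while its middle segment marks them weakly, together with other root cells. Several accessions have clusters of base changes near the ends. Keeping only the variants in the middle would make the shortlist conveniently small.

I cannot discard the outer variants on this evidence. Those accessions have changed flanks, whereas the images show missing flanks, and a core that works alone can go silent when its flanks are substituted. The wider root pattern already tells me that the middle behaves differently by itself. I will keep the variants and test them in the entire enhancer. Alongside, I will compare deletions with equal-length replacements of each end and both, scoring hair cells and other cells separately. The variants may prove harmless, but truncations cannot establish that.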